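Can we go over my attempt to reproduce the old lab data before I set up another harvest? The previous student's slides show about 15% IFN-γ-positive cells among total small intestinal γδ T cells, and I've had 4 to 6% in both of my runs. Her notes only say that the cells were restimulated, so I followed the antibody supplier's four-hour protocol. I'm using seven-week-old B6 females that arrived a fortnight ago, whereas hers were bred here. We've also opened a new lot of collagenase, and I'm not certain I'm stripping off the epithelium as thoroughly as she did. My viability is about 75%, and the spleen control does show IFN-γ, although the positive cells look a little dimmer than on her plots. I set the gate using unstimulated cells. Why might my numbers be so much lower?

My best bet is that you and she are looking at different mixtures of γδ cells because of epithelial carryover. Assuming hers were lamina propria preparations, leftover intraepithelial cells would dilute your percentage, since they are abundant and make little IFN-γ on restimulation. You may be able to check in your existing files, as they are mostly CD8αα-positive, CD103-high and Vγ7-positive. If excluding CD8α-positive cells brings you near 15%, that's a strong lead. Two 20-minute washes at 37°C in calcium- and magnesium-free HBSS with 5 mM EDTA and 1 mM DTT, shaken hard, should help. Rinse well afterwards, because EDTA inhibits collagenase.

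The mice come a close second. Microbiota and age both affect gut cytokine responses, so 4 to 6% could be correct for young, recently delivered animals. Find out the age and sex of hers, and use colony-bred mice or cohouse yours with colony females for about four weeks.

Stimulation is next, although slightly dimmer spleen staining could just reflect the fluorophore or cytometer settings. Four hours is reasonable with 50 ng/ml PMA, 0.5 to 1 µg/ml ionomycin and brefeldin A. Use fresh aliquots, and ask her whether she added cytokines, since IL-12 and IL-18 can raise IFN-γ considerably. Ask about IL-23 too. The RORγt-positive γδ cells in the lamina propria make almost no IFN-γ with PMA/ionomycin alone, and IL-23 primes them better than IL-12 does. How much that adds to your total depends on their share of the gate.

Your viability is fine, so I'd only titrate the new collagenase if yields or surface staining have dropped. Gating on unstimulated cells is also sensible.

Before harvesting, put her raw files through your gating strategy if you can find them, and confirm whether "total" meant lamina propria alone or pooled fractions. Then run three colony mice alongside three purchased ones, matched for age and sex, keeping the epithelial and lamina propria fractions separate and staining for CD8α and CD103. If cells allow, give an extra lamina propria well 40 ng/ml IL-23 for three hours, then add 50 ng/ml PMA, 750 ng/ml ionomycin and 1 µl/ml GolgiStop for another three and a half. If both groups recover without priming, it was the preparation, and if only the colony mice do, it was the animals. If only the primed wells do, her stimulation may have differed. If nothing does and the spleen responds well, I'd use your own reproducible baseline, as her slide may show her best run.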